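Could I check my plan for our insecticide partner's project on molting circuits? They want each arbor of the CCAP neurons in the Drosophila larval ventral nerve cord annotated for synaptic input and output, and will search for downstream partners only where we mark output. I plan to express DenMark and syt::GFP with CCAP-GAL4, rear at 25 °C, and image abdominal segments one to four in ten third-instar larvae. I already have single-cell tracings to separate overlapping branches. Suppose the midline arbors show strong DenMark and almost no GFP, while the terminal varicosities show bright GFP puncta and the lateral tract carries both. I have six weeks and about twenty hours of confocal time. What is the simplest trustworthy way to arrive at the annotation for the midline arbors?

Strong DenMark with almost no syt::GFP suggests that the midline arbors are dendritic. Your partner, though, will read that as having no output and never look there again, so the negative needs to hold.

Overlapping branches are handled by your tracings. Bright terminal puncta show that the GFP reporter is expressed and transported, and ten larvae should expose an odd specimen. Both markers in the lateral tract could reflect cargo in transit or mixed function, but neither decides the midline question.

What remains is that insect dendrites often carry output synapses. DenMark does not exclude them, and syt::GFP reports vesicle abundance, so a few small release sites could look almost blank beside packed peptidergic varicosities. More larvae with the same markers would not resolve that. An active zone marker would test it more directly, provided it is restricted to your cells, since antibody staining of all Bruchpilot would be too crowded to assign by confocal microscopy.

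I would add one cross now, using CCAP-GAL4 to drive fluorescent Brp-short and a contrasting membrane label. Third instars take about five days at 25 °C, and ten cords at an hour each would use 10 of your 20 hours. Score puncta lying within the traced midline branches that recur across segments and animals. Set detection for faint puncta against a control lacking the Brp reporter, even if the terminals saturate. Also co-stain for CCAP, because peptide release does not require a conventional active zone.

Annotate the midline arbors as mixed, and include them in the search, if they show reproducible Brp puncta or peptide-filled swellings. If they show neither, mark them as putative input with no output detected by light microscopy. I am fairly confident that they are mainly input, but sparse output is plausible enough that I would keep them on your partner's list until this cross is scored.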